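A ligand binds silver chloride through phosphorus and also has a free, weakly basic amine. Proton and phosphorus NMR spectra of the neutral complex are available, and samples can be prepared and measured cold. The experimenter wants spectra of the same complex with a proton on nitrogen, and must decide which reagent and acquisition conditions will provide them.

Nitrogen and phosphorus compete for the proton, but phosphorus must first release silver. With a weakly coordinating anion such as triflate, AgCl precipitation pays for that release, even in the cold. Chloride offers an alternative, a soluble ammonium dichloroargentate with phosphorus still attached. Hence, add one equivalent of HCl at dry ice temperature.

Retained silver implies ³¹P splitting that persists under proton decoupling. Broadening can conceal it at −70 °C, so warm toward −60 or −50 °C, staying below decomposition. Verify that window yourself, since it comes from a single ligand, whose dichloride assignment depends on calculations.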